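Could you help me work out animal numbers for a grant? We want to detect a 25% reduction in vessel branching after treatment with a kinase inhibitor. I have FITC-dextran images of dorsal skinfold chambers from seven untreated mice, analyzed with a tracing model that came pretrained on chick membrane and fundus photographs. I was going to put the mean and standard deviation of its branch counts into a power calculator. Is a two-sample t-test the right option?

Before calculating anything, zoom in on the tracing of your widest vessels. Each should carry one centerline, with one marker per real fork. On chamber fluorescence, a model with that training can draw a thick vessel as a mesh and mark single forks repeatedly. These errors add little length, so counts can reach about ten times a manual count while length agrees and the overlay looks good. Your standard deviation might then mostly describe how many large venules each field contains.

1. Decide whether capillaries count.
2. For each mouse, select regions containing the widest vessels and one fine-vessel region. Have one colleague who has not seen the overlays mark the junctions.
3. Calculate automated/manual for identical regions, tallying false junctions within vessels, duplicates, artifacts and misses separately.
4. If false junctions are common, trace the full images manually, allowing roughly twelve minutes each.

Do not simply divide by ten, since that figure rests on thin evidence. A two-sample calculation is reasonable once you have one validated value per mouse, obtained by the counting method you will use in the funded experiment.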